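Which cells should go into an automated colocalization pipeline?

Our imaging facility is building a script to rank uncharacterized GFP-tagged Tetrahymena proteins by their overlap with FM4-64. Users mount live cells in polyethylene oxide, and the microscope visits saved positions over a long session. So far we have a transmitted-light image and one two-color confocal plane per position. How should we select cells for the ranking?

Most people would start by accepting every intact, stationary cell in transmitted light. That admits cells with apparent multivesicular phagosomes, which take up FM4-64 and become more prevalent as Tetrahymena sit mounted, especially in polyethylene oxide. Your script would treat them as endosomes, and thresholding won't remove bright ones. A protein's rank could then depend on when its cells were imaged.

Add a dye-only inspection through the whole cell immediately before capture, because one plane can miss them. Have the operator pass only cells with few or no phagosome-sized, stained bodies containing smaller vesicles. Ordinary food vacuoles and posterior clumps of endosomes are acceptable. Keep GFP out of sight, and drop failing cells entirely, as their remaining traffic may be altered.

Use a pilot mount to fix the criterion and see when failures become common, then split sessions into shorter runs on new slides.

Store mounting times and rejections. The evidence is only descriptive, so plot your own scores against slide age and compare failure rates with untagged cells. Proteins being studied for phagosomal roles need a different selection rule.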